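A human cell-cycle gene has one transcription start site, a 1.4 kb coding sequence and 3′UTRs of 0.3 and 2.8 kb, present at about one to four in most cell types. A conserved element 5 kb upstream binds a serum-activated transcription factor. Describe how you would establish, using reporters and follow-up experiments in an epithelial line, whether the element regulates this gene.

Model answer. Output here depends both on starting a product and on finishing it, and one finishing route appears inefficient. Either stage could be regulated, but a test that pushes one to completion is sensitive only to gains in the other.

The minority short isoform suggests a weak proximal polyadenylation site. A conventional vector would substitute SV40, where processing is nearly complete, so an element acting on cleavage would be misclassified as inert. Enhancers can increase mature mRNA by this route without increasing transcription, although too few are known to predict whether this one does.

Build four luciferase constructs on the native promoter, crossing presence or absence of the element with either the SV40 or the proximal site. Use about 100 bp around the latter, including its upstream and downstream elements, and transfect equimolar amounts. The fold change with SV40 estimates transcription, the fold change with the proximal site gives net output, and the second divided by the first estimates processing.

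Confirm processing with linearized plasmids and DNase-treated, randomly primed RNA. The qPCR signal beyond the weak site should fall relative to that within luciferase, with stability and start site unchanged. Finally, delete the endogenous element and measure both isoforms and total mRNA by northern blot, before and after serum stimulation.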